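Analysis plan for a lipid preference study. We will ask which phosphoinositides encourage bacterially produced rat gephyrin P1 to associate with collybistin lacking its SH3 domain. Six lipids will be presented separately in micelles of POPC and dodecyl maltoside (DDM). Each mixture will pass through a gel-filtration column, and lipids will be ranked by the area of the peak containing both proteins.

A hasty ranking could call a lipid inactive when the gephyrin pool was at fault. Clean trimers yield no detectable complex in plain buffer, and whether defined phosphoinositides rescue them is unknown. The higher oligomers, often thrown out as aggregate, assemble even without lipid.

We will therefore collect that pool, at roughly 1.2 MDa, separately from the 315 kDa trimers. Each 90 µL reaction will contain 1.5 nmol each of gephyrin, collybistin and phosphoinositide, the last at 10 mol% in POPC-DDM. After 30 minutes on ice, it will run on Superose 6 at 4°C with 0.01% DDM.

We will divide each void area by that for POPC alone. We expect roughly a doubling with PI(3,4,5)P3, PI(3,4)P2 and PI(4,5)P2, the last giving least, and no detectable gain with PI(3)P, PI(4)P or PI(3,5)P2. Folch brain lipids, which boost higher oligomers and also let trimers assemble, will be the positive control.

We will rank only higher-oligomer runs in which gels show both proteins in the void and neither protein alone gives a comparable peak.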